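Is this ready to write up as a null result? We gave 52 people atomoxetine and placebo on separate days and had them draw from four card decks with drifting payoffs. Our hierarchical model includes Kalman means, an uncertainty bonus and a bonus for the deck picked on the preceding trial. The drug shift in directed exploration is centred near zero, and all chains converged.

People drift back to decks they picked several draws ago, whatever those decks paid. Because those decks are also well known, a model remembering just one choice books this as uncertainty avoidance. Should atomoxetine reduce both repetition and exploration, you could get a net shift near zero.

Before writing, give each deck a memory H, initially zero each day. After every draw, move the picked deck's H a fraction α toward one and all the others the same fraction toward zero. Make choice probability proportional to exp[β(μ + φU + ρH)], with μ your Kalman mean and U the exploration bonus. Let the drug shift the memory's weight ρ and its rate α (on a logit scale), as well as β and φ.

Also try defining U as how many different decks have been sampled since this one. That can match or beat Kalman uncertainty. Cross-validate all four bonus and memory combinations per condition, and check recovery by simulation.

Your null may survive, since direct evidence of masking is slim. Show readers the φ shift from each model.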